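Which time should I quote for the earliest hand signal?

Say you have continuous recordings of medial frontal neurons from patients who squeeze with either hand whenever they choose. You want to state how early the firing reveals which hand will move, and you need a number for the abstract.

The usual first move is to quote where squeeze-aligned accuracy exceeds chance. However, alignment gives early accuracy even in a slow random walk that forecasts nothing. Its contribution in real neurons is still unclear.

Instead, take regularly timed windows of past spikes and decode the next hand on held-out blocks. Do not select or group them by time to the squeeze. Claim prediction if they outperform a baseline without neural input. If only the aligned version works, report classification and keep its onset out of the abstract as a decision time.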